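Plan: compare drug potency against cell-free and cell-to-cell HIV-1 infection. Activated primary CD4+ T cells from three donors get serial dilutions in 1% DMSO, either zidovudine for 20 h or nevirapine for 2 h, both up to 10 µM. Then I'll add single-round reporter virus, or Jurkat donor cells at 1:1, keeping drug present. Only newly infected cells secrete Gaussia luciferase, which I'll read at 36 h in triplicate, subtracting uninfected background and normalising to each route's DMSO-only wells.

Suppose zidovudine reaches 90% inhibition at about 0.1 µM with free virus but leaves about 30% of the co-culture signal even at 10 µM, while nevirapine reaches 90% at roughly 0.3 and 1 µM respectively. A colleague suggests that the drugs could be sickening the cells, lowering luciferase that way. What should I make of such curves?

Toxicity could lower luciferase, but to explain these curves it would have to remove most of the cells' output at 0.1 to 1 µM. Both drugs normally impair T cell viability only at much higher concentrations over this period, and DMSO is matched in the controls. The data also argue against it. If 0.1 µM zidovudine disabled 90% of the target cells, the same cells would hardly sustain 30% of the co-culture signal at a hundred times that dose. Mild effects at 10 µM are possible, but they would lower the residual signal and understate the difference between routes.

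The residual signal might instead be background unrelated to infection. However, nevirapine suppresses the co-culture by at least 90%, indicating that most of that signal requires reverse transcription.

The curves are therefore best read as real antiviral effects. Zidovudine loses more than a hundredfold in potency at the 90% level in co-culture, where its IC90 should be reported as above 10 µM, while nevirapine shifts only about threefold. This fits cell-to-cell transfer delivering several genomes per target, making escape from zidovudine likelier, although the curves alone do not prove that mechanism. A parallel viability measurement would document the point for the colleague.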